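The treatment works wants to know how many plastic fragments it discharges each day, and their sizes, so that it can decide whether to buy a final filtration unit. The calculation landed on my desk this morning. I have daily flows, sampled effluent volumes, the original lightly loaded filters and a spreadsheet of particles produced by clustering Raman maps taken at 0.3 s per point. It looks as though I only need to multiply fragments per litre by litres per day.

My discharge figure will inherit whatever those maps missed. Such brief exposures leave edges and entire fragments unassigned, so perhaps half the particles and most of the area are absent. That could wrongly argue against buying the unit.

Before multiplying, I will recount and size the particles from darkfield photographs, validated against hand marking, and identify each with a 20 s spectrum near its centre. Only confirmed plastics will enter the calculation. Simply doubling the spreadsheet is unjustified because evidence across labs is mixed. Overlaying maps and photographs will show our actual shortfall.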